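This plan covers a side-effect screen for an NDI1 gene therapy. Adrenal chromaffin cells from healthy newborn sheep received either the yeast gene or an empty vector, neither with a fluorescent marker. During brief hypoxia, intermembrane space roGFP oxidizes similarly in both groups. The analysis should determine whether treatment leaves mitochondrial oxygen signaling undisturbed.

NDI1 faces the matrix, across the inner membrane from our sensor. Even with complex I intact, it can make matrix oxidants climb during hypoxia when they would ordinarily drop, while intermembrane traces look unchanged.

Our primary endpoint will therefore come from matrix-targeted roGFP: background-subtracted F400/F484 just before reoxygenation, minus its baseline value. A reversible increase restricted to treated cells will count as disturbed signaling, however well the existing traces agree. Because this reversal rests on sparse evidence from mouse glomus cells, the empty-vector group will define the normal direction for sheep.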